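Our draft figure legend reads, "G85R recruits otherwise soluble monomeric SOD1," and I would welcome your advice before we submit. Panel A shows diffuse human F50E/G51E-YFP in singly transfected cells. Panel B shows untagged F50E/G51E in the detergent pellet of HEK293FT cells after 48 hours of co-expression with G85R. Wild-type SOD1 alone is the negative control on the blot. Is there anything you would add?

Your evidence for "otherwise soluble" carries YFP, whereas the protein on your blot does not, and you never fractionated it alone. Human monomer fusions look soluble under the microscope. Untagged F50E/G51E, however well it folds in vitro, reaches roughly A4V-like insolubility by itself after two days of overexpression in HEK293FT cells. Panel B could thus look much the same without G85R.

Repeat that panel with monomer-only, wild-type-only and A4V-only samples at matched expression, using the same buffer and harvest. Plot pellet intensity over supernatant intensity for each. Unless the monomer falls near wild type, remove the claim. You can then compare its ratio with and without G85R at 24 and 48 hours and describe any change as an effect on solubility.

To argue for association, co-express fluorescent fusions, apply 0.1% saponin for 30 minutes before fixing, and look for monomer retained in mutant inclusions. Include each fusion alone and exchange the tags. Retention of this monomer can depend on the tag arrangement, in which case you should report it as inconclusive.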